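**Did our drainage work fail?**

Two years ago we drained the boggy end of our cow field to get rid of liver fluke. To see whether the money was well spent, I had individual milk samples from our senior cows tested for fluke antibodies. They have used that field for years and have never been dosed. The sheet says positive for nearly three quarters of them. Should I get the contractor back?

**Best answer**

Hold off, because you could get that sheet even if the drains worked perfectly. Those cows grazed before the work was done. Cattle lose most flukes within two years, but the remainder can apparently keep much of an untreated group antibody positive well beyond that. The often-quoted six months for antibodies to fade applies after effective treatment.

Ask the laboratory for the actual readings, include younger cows, and graph the readings against age, noting where each group has grazed. Send dung for coproantigen testing or egg counts too. Middling readings that taper with age, with hardly any eggs, lean towards old infection. Uniformly high readings, strong antigen results and several cows passing eggs lean towards continuing exposure. Evidence for these patterns is limited, and serum figures should not be borrowed for milk.

The direct check is to identify antibody-negative cows before turnout, keep them on that field even when dry, and retest at housing, with dung tests in late winter. New positives mean transmission continues. Continued negatives are encouraging, though you should repeat after a very wet summer.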